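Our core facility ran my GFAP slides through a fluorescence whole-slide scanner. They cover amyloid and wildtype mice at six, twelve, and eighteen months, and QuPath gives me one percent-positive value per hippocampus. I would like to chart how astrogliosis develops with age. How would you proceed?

Draw two age curves per genotype for each hippocampal subregion. One shows all positive area, and the other shows only large connected objects from that identical mask, both as percentages of subregion area. Try 1400 µm² as the minimum, verify on your scans that it keeps clusters and rejects most single cells, then freeze it.

The curves may head opposite ways. As plaques accumulate, GFAP loss elsewhere can outweigh growing clusters, leaving your single value beneath wildtype. Published results are mixed, so test this by viewing the masks and trying nearby cutoffs.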